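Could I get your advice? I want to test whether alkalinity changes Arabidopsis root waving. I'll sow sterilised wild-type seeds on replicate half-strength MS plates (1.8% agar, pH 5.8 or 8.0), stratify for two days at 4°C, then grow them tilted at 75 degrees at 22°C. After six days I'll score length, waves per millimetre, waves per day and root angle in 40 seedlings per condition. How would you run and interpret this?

Waving depends on contact between root and gel, so a difference in firmness deserves consideration. Agar weakens appreciably when autoclaved in acid, mainly below about pH 5.5, but its strength varies only modestly between 5.8 and 8.0. At 1.8%, both gels will be firm, making mechanics an unlikely explanation for a substantial change in waving.

Growth rate may also differ, but the chosen measures handle that. Slower elongation alone could change waves per millimetre or waves per day, whereas a fall in both indicates altered waving. Finally, pH drift will not cancel, because carbon dioxide and root activity particularly erode the alkaline treatment. This would mostly weaken a real effect.

The experiment can run essentially as planned. Use one agar batch with equal volumes and drying times, intermix plate positions, and check surface pH after setting and on day six. Note germination times so that daily rates reflect actual growth. Fewer waves both per millimetre and per day would support suppression of waving by alkaline medium, including its effects on nutrient availability. Shorter roots with unchanged wave spacing would point mainly to growth inhibition. Root angle should be interpreted separately as skewing.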